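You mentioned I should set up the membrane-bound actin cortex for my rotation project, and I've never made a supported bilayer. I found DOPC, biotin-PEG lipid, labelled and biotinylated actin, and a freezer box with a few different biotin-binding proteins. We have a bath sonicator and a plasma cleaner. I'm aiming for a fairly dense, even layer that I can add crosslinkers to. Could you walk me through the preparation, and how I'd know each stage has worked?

I'd fuse small vesicles onto glass, then attach preformed filaments through neutravidin, which works in ordinary F-buffer (50 mM KCl). The others depend more on salt, because actin is negatively charged. Native streptavidin repels it, so load at 0.5 to 1 M KCl. Avidin attracts it at 50 mM, possibly nonspecifically, but can capture little at high salt.

Dry 1 mg DOPC with 1 mol% biotin-PEG lipid, plus 0.1% fluorescent lipid if you can borrow some, under nitrogen and then vacuum for an hour. Resuspend in 1 ml of 20 mM HEPES pH 7.5, 150 mM KCl. Sonicate until nearly clear, usually 20 to 30 minutes. If it stays milky, borrow an extruder.

Plasma-clean washed coverslips for five minutes, attach a chamber and immediately add 0.2 mg/ml vesicles with 2 mM magnesium chloride. After 20 minutes, rinse ten times, always leaving liquid because air destroys bilayers. Fluorescence should be even, and a small bleached spot should recover within a minute or two. Otherwise, clean the glass again and sonicate longer.

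Add 10 µg/ml neutravidin for ten minutes and rinse thoroughly, since leftovers bundle actin. Without lipid dye, test recovery with fluorescent streptavidin on a spare bilayer.

Meanwhile, polymerise 5 µM actin (10% labelled, one monomer in six biotinylated) in F-buffer for an hour, then stabilise with equimolar phalloidin. Apply at about 100 nM with a cut tip, since concentrated filaments tend to clump. Repeat every ten minutes until coverage plateaus, usually two to five additions, and rinse gently in loading buffer. You should see an even mesh, ready for crosslinkers. If it's sparse with filaments hovering above, check the linker and salt pairing before adding more actin. A biotin-free control should stay nearly empty, and the mesh should stay attached in your crosslinking buffer.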